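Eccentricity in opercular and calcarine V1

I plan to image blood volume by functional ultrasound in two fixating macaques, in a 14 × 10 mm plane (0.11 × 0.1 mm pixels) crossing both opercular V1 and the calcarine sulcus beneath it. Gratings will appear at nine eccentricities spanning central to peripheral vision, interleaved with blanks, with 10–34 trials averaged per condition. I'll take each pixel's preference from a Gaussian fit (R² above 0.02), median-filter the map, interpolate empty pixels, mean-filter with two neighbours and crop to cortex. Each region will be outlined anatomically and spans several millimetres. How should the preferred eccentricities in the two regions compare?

Opercular V1 should prefer more central stimuli than calcarine V1. In macaques, the exposed operculum represents roughly the central 6–8 degrees, and the map continues into the calcarine sulcus at greater eccentricities. Your exact values will depend on where the plane cuts each region.

The processing might give you pause, because an R² threshold of 0.02 admits poor fits, and filtering and interpolation can make noisy preferences look like smooth patches. However, these filters act over a few pixels, or a few tenths of a millimetre, whereas each region spans several millimetres and is outlined independently of its responses. Local smoothing cannot systematically assign low eccentricities to one region and high ones to the other. Noisy fits would tend to pull their averages together, and interleaving prevents slow drift from favouring particular eccentricities.

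The anatomical expectation therefore holds. You should see preferences of a few degrees on the operculum and clearly larger ones, roughly 7–15 degrees or beyond if your stimuli reach that far, in the calcarine cortex beneath it.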